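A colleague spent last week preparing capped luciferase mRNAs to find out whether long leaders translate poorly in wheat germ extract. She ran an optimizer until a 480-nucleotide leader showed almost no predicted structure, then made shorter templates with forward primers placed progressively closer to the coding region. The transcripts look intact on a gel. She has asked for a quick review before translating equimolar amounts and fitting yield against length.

I would rebuild the templates first, because a falling curve would have three possible explanations. One is length. Another is that each primer creates a different cap-proximal sequence, which may recruit ribosomes differently. The third comes from the optimizer. Avoiding base pairs skews composition and can favor short cytosine-rich motifs reported to inhibit yeast initiation. Her longest RNA would inherit the most copies, potentially making length look severalfold more costly than it is.

She should give every construct the same opening 45 nucleotides and start codon context, varying only the stretch between them. She should then rerun the optimizer with repressive motifs and upstream start codons prohibited, including across junctions. Disallowing neighboring cytosines removes the implicated motifs, but has not been tested as a design rule. Each finished mRNA needs a full-length pairing check and a tally of motifs and adenine-rich tracts.

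Neither the yeast motifs nor the modest length cost expected in yeast can be assumed for wheat extract. She can check by translating her original long leader beside an equally long, motif-free one with matching ends.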